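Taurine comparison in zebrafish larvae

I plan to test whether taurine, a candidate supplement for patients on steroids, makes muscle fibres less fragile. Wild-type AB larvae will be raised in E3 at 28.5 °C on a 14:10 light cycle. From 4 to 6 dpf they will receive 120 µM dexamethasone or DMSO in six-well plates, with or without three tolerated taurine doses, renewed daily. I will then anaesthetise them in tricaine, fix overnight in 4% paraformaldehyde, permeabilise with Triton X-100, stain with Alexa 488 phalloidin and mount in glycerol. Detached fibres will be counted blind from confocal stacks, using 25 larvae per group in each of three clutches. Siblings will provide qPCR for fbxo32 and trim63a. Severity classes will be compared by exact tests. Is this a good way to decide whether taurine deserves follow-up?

The comparison depends on dexamethasone producing detached fibres for taurine to prevent. Counting detachments works well in dystrophic larvae, such as those lacking dystrophin or laminin, because their attachments are so weak that ordinary swimming tears fibres from the myosepta. Your larvae have normal attachment proteins, and glucocorticoids mainly cause atrophy through increased protein breakdown and reduced synthesis. A thinner fibre can remain firmly anchored, and even a somewhat fragile one may survive two days of unforced swimming in a well.

The main risk is therefore that every group scores close to zero, including dexamethasone alone. That could look like a failure of taurine when fragility had never been tested. Steroid treatment might also alter swimming, so any small difference could reflect how much the muscles were used. The qPCR would not resolve this, since fbxo32 and trim63a report an atrophy programme and can rise or fall without any change in mechanical resilience.

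The other concerns carry less weight. Phalloidin can penetrate older larvae unevenly, but poor staining should be recognisable in confocal stacks and distinguishable from retracted fibres. Tricaine limits contraction on fixation, and any handling damage is shared across groups. Daily renewal and tolerated taurine doses are reasonable, while the transcripts should help show whether the steroid is acting.

I am fairly confident that the plan as written risks an uninformative negative, so I would make two linked changes. First, add a standardised mechanical challenge before fixation, preferably electrically evoked contractions, which depend less on willingness to swim, set so that vehicle larvae show little damage. Second, pilot dexamethasone against vehicle under that challenge, and run the taurine comparison only if the steroid clearly increases detachment. If it does not, this model is unsuitable for your fragility question, and taurine's value remains open.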